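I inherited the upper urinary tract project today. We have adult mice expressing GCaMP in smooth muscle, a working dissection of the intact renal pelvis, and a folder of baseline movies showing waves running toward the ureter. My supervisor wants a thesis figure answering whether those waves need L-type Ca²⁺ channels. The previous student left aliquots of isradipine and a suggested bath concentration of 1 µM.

That dose could erase the visible waves while equally concentrated nicardipine leaves their rate and reach intact. I could trust neither result alone, since isradipine also inhibits T-type channels and Cav1.3 may withstand nicardipine. Neither explanation is proven. I will give separate pelvises isradipine, nicardipine, vehicle or the selective T-type blocker TTA-A2, climbing tenfold from 1 nM to 10 µM. If both dihydropyridines work below 1 µM, I can argue for L-type dependence. If just isradipine works, I will claim only isradipine sensitivity, with TTA-A2 indicating whether T-type channels contribute.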